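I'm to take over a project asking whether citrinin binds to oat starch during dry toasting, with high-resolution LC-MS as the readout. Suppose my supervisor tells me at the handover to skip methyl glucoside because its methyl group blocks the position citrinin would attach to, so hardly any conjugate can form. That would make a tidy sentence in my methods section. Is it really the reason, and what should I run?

I can only call that a possibility. Dry heating with methyl glucoside does increase citrinin loss while giving at most trace identifiable conjugates, and starch does give detectable ones after heating and digestion. But those experiments differ in procedure as well as carbohydrate, and which difference matters is unknown. My methods section should state the behavior without assigning a mechanism.

The practical choice is starch either way. I'll dry 200 µg citrinin onto 100 mg starch, heat it open at 140 °C for an hour, and digest it in 2 mL water with 100 µL heat-stable α-amylase for half an hour at 95 °C. That hot step might create conjugates too, so a second portion of heated starch will receive its citrinin immediately before the enzyme.

Searching just for the intact ester would miss the main products, which lack CO₂ as well as water. I'll extract positive ions at m/z 369.154 and 531.207, and attribute binding to toasting if they belong mainly to the portion heated with citrinin.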